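The main protein coating an algal oil droplet can appear no more concentrated in a crude droplet preparation than in control fractions, possibly because contaminants dilute it. A survey that keeps only enriched proteins then discards a true resident of the droplet.

A maize mutation that restores fertility can be absent from a fertile descendant, because another restoring mutation has arisen. A search demanding perfect agreement then discards the true gene. Both filters require a property that is usual but dispensable.

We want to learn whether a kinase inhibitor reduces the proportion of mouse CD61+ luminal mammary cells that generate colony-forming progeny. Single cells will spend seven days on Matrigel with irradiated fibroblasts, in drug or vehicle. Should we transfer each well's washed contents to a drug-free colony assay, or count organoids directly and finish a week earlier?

Direct counting makes size a condition of being counted, so real but feeble positives disappear.

| Case | Requirement | Wrongly rejected |
|---|---|---|
| Droplets | Enrichment | Unenriched coat protein |
| Maize | No exceptions | Gene with one exception |
| Culture | Visibility | Small productive clone |

Even untreated luminal clones are small enough for about half to escape notice. If the inhibitor merely slows growth, more could escape, and we would wrongly conclude that it eliminates progenitors. Whether it does either is unknown.

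Choose the transfer, and include all the empty-looking wells in both arms. Plate small or invisible clones entirely, dilute large ones, and count epithelial colonies after 6–7 days. Calculate the fraction of positive wells, then separately the output per positive clone, corrected for dilution. Smaller clones alone should lower output, while loss of productive founders should lower frequency.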